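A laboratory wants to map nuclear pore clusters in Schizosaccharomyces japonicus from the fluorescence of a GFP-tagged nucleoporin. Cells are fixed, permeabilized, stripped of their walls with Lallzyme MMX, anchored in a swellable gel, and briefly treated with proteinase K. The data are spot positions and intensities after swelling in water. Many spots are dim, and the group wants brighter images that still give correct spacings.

An observed spacing equals the true spacing multiplied by the local expansion factor. That factor matches the gel's only where the fixed protein network has been cut sufficiently.

Two steps can cut it. Schematically, total proteolysis is L + K, where L comes from Lallzyme's contaminating protease and K from proteinase K. Uniform expansion requires this sum to exceed some threshold T. Preserving GFP pushes K down, potentially until K < T < L + K. Adding PMSF to protect the tag during wall digestion then suppresses L, and cells expand unevenly or not at all.

Brightness must therefore come from changes that leave enough proteolysis. Final signal is the product of the fractions surviving each step, so any avoidable loss is worth removing. Omit detergent before wall digestion, leave Lallzyme uninhibited, and scavenge polymerization radicals with 0.05% fresh glutathione. Start proteinase K at 3 U/ml measured activity for 30 minutes at 37°C.

This model rests on limited evidence from S. pombe. For S. japonicus, titrate to the lowest dose that enlarges cells and nuclei uniformly, about fivefold.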